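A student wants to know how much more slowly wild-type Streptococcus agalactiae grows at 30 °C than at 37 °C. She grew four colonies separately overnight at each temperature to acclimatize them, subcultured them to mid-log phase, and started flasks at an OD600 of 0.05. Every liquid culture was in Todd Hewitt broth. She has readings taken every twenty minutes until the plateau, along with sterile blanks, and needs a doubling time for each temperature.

Growth curves arise because each cell adds biomass at a roughly constant rate while nutrients last. Thus dN/dt = μN, and N(t) = N0 × exp(μt). Within the photometer's linear range, blank-corrected OD is proportional to N, which gives ln OD = ln OD0 + μt. Setting N/N0 to two gives a doubling time of ln 2/μ.

Assigning that rate to the wild type assumes that acclimatization left the population's genotype alone. For this species, the assumption can fail in chemically defined medium, where one to three overnights can enrich mutants of the fatty acid synthesis repressor FabT. In that setting, one precultures in Todd Hewitt, washes, transfers as late as possible, and sequences fabT from the measured cultures. These cells, however, were in Todd Hewitt throughout. They never met the medium responsible for that selection, so the acclimatized cultures are suitable and the ordinary analysis follows.

1. Subtract the sterile blank from each reading, because the broth's absorbance is not biomass.
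2. Plot the natural logarithm of corrected OD against time for every flask.
3. Choose the straight region, leaving out any lag, the approach to the plateau, and readings beyond the instrument's linear range. The equation holds only within this window.
4. Fit a line by least squares and check that the residuals show no curvature. The slope is μ.
5. Calculate ln 2/μ for each flask, then report the mean and standard deviation at each temperature. The independent cultures are the replicates, since successive readings of one flask share the same cells.
6. Divide the mean doubling time at 30 °C by that at 37 °C to express the slowdown. For a confidence interval, calculate a t interval for the difference in log doubling times and exponentiate its limits, pairing cultures if they came from the same colony.

She can use the data she already has, without changing the preculture or adding sequencing.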